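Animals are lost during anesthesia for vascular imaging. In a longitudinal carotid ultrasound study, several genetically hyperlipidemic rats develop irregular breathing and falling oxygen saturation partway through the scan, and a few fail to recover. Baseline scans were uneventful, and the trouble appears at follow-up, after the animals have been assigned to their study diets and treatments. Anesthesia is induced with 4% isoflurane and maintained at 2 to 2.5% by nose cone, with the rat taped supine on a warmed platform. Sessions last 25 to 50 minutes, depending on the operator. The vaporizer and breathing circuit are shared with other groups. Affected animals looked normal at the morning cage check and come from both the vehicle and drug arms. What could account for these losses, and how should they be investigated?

My best bet is isoflurane respiratory depression in rats whose reserve has been reduced by the diet. Obesity, an enlarged liver or cardiopulmonary disease can go unnoticed until a long supine anesthetic. If these are ApoE knockouts on a high-fat Paigen diet, the feed alone may cause fatal pulmonary edema within two weeks. That may not hold in every colony, so check the formula and lungs. Losses in both arms argue against the drug, although vehicle or dosing injury remains possible.

Next comes technique, since tight tape restricts breathing, probe pressure can compress the trachea or trigger vagal slowing, and platforms can overheat rats. The shared equipment could also have a drifting vaporizer, stuck valve or poor gas flow.

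Pause scans and review cases with your veterinarian by duration, operator, diet, weight and date. Trouble late in long sessions suggests anesthetic depth, abrupt bradycardia that resolves on lifting the probe suggests pressure, and problems in other groups suggest equipment. Have vaporizer output and the circuit tested. Necropsy casualties promptly, examining heart, lungs and liver, and check lipids, hematocrit and liver chemistry in survivors. Lung edema or other substantial organ disease would call for a return to chow while you pilot a milder diet.

Restart with a few animals at 1.5 to 2% in oxygen, titrated to effect, with loose taping, the chest slightly raised, rectal temperature near 37°C and a 25-minute limit. If breathing turns irregular or saturation keeps falling below 95%, lift the probe and reduce isoflurane. Below 90%, stop, turn the rat prone and give oxygen, ventilating if needed.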